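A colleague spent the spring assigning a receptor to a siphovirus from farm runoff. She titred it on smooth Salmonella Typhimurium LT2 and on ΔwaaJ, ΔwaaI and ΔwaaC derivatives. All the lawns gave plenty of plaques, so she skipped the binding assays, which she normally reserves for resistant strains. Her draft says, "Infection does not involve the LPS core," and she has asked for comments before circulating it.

The parent carries O-antigen, but none of her mutants does. Its loss can expose a protein receptor, so this entire panel could plaque even if wild-type infection depends absolutely on a core sugar.

She should add ΔwaaB, which lacks the branch galactose, and confirm by silver staining that its O-antigen ladder remains normal. She should also run the skipped adsorption assays, because plaques can conceal poor binding. If ΔwaaB resists and complementation restores infection, her conclusion is reversed. If it remains sensitive, she can exclude only that galactose.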